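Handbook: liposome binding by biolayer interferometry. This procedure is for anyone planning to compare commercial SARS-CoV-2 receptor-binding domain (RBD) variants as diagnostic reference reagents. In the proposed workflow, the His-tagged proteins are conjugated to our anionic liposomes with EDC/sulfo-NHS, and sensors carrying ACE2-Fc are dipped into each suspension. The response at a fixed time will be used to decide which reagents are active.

1. **Replace direct conjugation with the same C-terminal Avi-tag on every variant.** This matters more than any instrument setting. EDC/sulfo-NHS coupling can leave an active RBD without a binding signal, even if a close variant with the same lysines is fine. A flat trace could therefore condemn a good reagent.

2. **Biotinylate enzymatically, so that all variants attach at the same site.** Combine 30 nmol RBD at 100 µM in PBS with 150 µM biotin, 10 mM ATP, 10 mM magnesium acetate and 7.5 µg BirA. Hold at 30 °C for two hours.

3. **Perform three buffer exchanges.** Remaining biotin would compete for sites on the liposomes.

4. **Verify the label by gel shift.** Heat and cool the SDS-PAGE sample before adding a threefold excess of neutravidin, which must stay folded to bind.

5. **Load equal amounts onto portions of one streptavidin-liposome batch.** This keeps carrier differences out of the comparison. Because signal has a loading optimum, begin near 100 ng/mL RBD per 1 µM total lipid and titrate on the instrument.

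6. **Give each variant a blocked reference sensor without ACE2.** Background can depend on the variant, as with BA.2, which adheres to BSA.

7. **Investigate flat traces with uncoupled protein.** Run an ACE2 ELISA on serial dilutions of the silent variant and an active one, with anti-His detection and blocker-only wells. Two positives make the attachment suspect. A persistent negative calls for folding and aggregation checks and a fresh lot.

8. **Use sparing NHS-biotin only if tagged protein is unavailable.** Begin at two to five equivalents for two hours at 22 °C and adjust by variant. This recovers some binding, with much weaker signals than Avi-tagging, whereas 100 equivalents eliminates it.

Compare the reagents using the Avi-tagged traces, and reject one as inactive only after it has failed step 7.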